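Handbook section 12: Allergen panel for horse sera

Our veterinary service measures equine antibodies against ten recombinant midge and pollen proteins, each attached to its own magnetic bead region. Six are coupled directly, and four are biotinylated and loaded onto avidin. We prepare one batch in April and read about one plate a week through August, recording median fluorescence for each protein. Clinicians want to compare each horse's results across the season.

Freeze the batch in single-use portions on the day it is made. The supplier's advice to refrigerate applies to bare beads. Once protein is attached, weeks at 4°C can raise some signals and lower others, particularly with biotinylated antigens, so a common plate factor cannot repair the results.

1. After loading and blocking, suspend each region in PBS at pH 7.4 containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Both attachment types tolerate one freeze-thaw in this buffer without glycerol.
2. Count each region and dispense one tube per run, plus spares. Allow 500 beads per well so that at least 30 are read. With 25% pipetting excess, 96 wells take 60,000 beads per region.
3. Move the tubes to −80°C at once, shielded from light, because later freezing will not reverse deterioration. Leave one tube per region at 4°C as a reference.
4. After 24 hours, thaw one set and test it beside the reference, using a triplicate dilution series of horse serum reactive to all ten proteins. The evidence for freezing is short-term and concerns viral antigens, so allergens need this check. Curves should overlap, with a coefficient of variation (100 × standard deviation / mean) between conditions generally below 10%, much like that between replicates. Couple any failing protein fresh in smaller lots.
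5. For each run, thaw one tube per region, resuspend and pool. Discard the remainder, since repeated freezing is untested.
6. Put freshly thawed control serum on every plate and chart each protein within its linear range. Investigate increases as well as decreases, because either can indicate instability.
7. Replace beads by six months at −80°C or one month at 4°C, treating these as practical limits rather than established shelf lives. Run old and new batches together so that a batch difference is not attributed to the horse.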